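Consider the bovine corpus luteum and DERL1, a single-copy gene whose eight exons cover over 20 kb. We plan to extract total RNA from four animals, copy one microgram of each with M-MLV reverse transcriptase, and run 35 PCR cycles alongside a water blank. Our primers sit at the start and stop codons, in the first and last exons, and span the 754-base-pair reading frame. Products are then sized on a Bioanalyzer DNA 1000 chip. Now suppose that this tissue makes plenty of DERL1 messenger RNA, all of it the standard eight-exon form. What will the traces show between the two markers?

Reverse transcriptase copies messenger RNA from which the introns have already been removed. In the resulting cDNA, our primers therefore flank just the reading frame, a length that M-MLV copies readily and PCR amplifies efficiently. The chip then separates the products by size between a lower marker at 15 bp and an upper marker at 1,500 bp.

Total RNA often carries some genomic DNA, so we might ask whether that could supply the same peak. To do so, it would need to contain an intron-free copy of the sequence. Here we have a single-copy gene, with all seven introns between the primers. Its product would be roughly 20 kb, far too long to amplify with an extension time chosen for 754 bp, and far beyond the range of the chip. Genomic carryover will not change what we see.

With abundant message and one microgram of RNA, 35 cycles should take the reactions to or near their plateau, so peak heights will say little about differences between animals. Because all the message has the same eight exons, there are no shorter or longer splice products to resolve.

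We therefore expect one strong, sharp peak at about 754 bp in each of the four traces, within the chip's sizing error of roughly 10%. The water blank should be flat between the markers, apart from any small primer signal near the lower one.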